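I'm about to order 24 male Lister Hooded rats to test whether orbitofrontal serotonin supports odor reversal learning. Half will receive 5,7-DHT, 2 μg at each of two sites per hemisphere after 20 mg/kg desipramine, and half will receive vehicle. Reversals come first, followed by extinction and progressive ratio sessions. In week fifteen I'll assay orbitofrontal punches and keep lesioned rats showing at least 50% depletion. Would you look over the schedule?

Tissue serotonin after this infusion is down about 80% at three weeks, but beyond three months it can be indistinguishable from sham, including in rats that reversed poorly. Your cutoff could discard those rats while leaving depletion during reversals unknown.

Order at least 34, adding five lesioned animals and five shams to the same surgery batch. Keep their infusions, anesthesia, analgesia, feeding and training matched to the others. Select them randomly and collect their tissue on the first reversal day. Aim for week three as a precaution, although later testing isn't known to weaken the deficit. If depletion must persist through lengthy reversals, budget another collection as they finish.

For each collection, including week fifteen, calculate 100 × (1 − lesion mean/sham mean) from orbitofrontal values, with a confidence interval. Neighboring cortex is an unsuitable reference, since medial prefrontal serotonin can rise.

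If the early loss is weak, repair the procedure before interpreting behavior. If it is strong and clearly shrinks later, serotonin has recovered, so drop the cutoff and keep the rats with normal final values.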